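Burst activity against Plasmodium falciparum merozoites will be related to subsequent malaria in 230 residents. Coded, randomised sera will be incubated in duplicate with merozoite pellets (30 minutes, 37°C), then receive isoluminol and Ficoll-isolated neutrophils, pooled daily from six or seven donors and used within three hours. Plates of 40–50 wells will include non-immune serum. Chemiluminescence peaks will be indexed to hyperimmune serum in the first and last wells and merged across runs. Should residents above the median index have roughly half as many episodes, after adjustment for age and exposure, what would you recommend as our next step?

I would recommend testing the association in an independent prospective cohort, with the assay, cut-off and analysis fixed in advance. Half as many episodes, given a reasonably tight confidence interval, would make burst activity a credible correlate of protection and well worth replicating.

The design supports taking that result at face value. The main technical question is whether changing neutrophil preparations could create it, since cells differ between donors and lose responsiveness after isolation. To do so, strong runs would have to coincide with sera from residents who later stayed well. Coding and randomisation guard against that. Pooling six or seven donors also evens out individual differences, use within three hours limits deterioration, and small plates bracketed by hyperimmune serum allow for drift and differences between days. The remaining noise would tend to move residents across the median at random, weakening the association rather than producing a twofold difference.

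For the replication, choose a population with a different transmission intensity, keep the same reference pool and retain the adjustment for age and exposure. Analyse the index continuously as well as by the prespecified cut-off, using a model that allows repeated episodes per person. Measuring anti-merozoite IgG in the same sera would show whether the functional assay predicts more than antibody quantity alone. Confirmation would justify developing it as a marker of immunity, with whether the burst itself protects being a separate mechanistic question.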